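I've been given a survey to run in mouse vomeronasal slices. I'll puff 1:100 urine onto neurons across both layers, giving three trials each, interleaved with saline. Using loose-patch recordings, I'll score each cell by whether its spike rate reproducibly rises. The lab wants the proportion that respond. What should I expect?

I'm using a weak stimulus on single cells, which gives me pause. A faint signal causes trouble when the answer is a fraction of its amplitude, because that fraction gets lost in noise. Under voltage clamp, this urine dilution yields just 2–4 pA, so measuring partial block calls for the roughly 500 pA evoked by the steroid E1050.

But I'm counting cells that fire. Their underlying currents may well be tiny, yet a few picoamperes can drive these high-resistance neurons, and spikes are easy to detect. Current size never enters my calculation. I'll keep the 1:100 urine, sample both layers, score against saline as planned, and expect somewhere around 40% to respond.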